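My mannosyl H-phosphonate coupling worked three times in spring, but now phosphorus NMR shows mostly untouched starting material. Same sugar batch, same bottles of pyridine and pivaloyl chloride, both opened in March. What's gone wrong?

Moisture is my best bet, most likely in the form of hydrolysed pivaloyl chloride, with wet pyridine a close second. Either leaves you short of activator, so the H-phosphonate sits unchanged. Replace the chloride or distil it under nitrogen (it boils at about 105 °C), and use fresh anhydrous pyridine. The third possibility is that the hygroscopic sugar salt or your alcohol has become damp, so coevaporate both three times from the new pyridine.

For a quick diagnosis, dissolve 10 mg of dried sugar in fresh pyridine with a few equivalents of a dry, simple alcohol and add three equivalents of the old chloride. Within 15 minutes, phosphorus NMR should show two diester signals around 7 to 10 ppm. If they appear only after adding fresh chloride, the old bottle is bad. If the old chloride works, blame the old pyridine or damp substrates. Run the spectrum before workup, because the diester can hydrolyse back to monoester and mimic a failed coupling.

For the real run, use 2.5 to 3 equivalents of activator and oxidise promptly. Avoid compensating with a large excess, which causes side reactions. If it still stalls, wash the sugar in dichloromethane with triethylammonium bicarbonate, dry it again and try adamantanecarbonyl chloride. Keep the failed mixtures, since you can recover the starting material on silica with 1% triethylamine.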